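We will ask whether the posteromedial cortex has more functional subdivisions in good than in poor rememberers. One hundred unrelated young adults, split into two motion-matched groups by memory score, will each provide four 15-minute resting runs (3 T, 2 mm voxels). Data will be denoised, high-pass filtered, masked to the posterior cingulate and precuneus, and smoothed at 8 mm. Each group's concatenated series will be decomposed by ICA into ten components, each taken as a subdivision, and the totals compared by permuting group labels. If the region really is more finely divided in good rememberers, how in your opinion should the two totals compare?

I first need to trace where each total comes from. ICA returns as many components as it is asked for, and here it is asked for ten in each group. Every component is then counted as a subdivision, with no step that could reject one. If a group has six real subdivisions, the algorithm will split them or fill the remaining slots with noise. If it has fourteen, it will merge or omit some. Could either dataset fail to support ten components? With fifty people contributing an hour each, both will have far more than ten numerical dimensions, even after smoothing. The requested number therefore determines the result entirely.

Permuting the labels cannot rescue this, because every shuffled group also yields ten. The null distribution consists only of differences of zero.

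I also wonder about the 8 mm smoothing, which is broad for a region this size and could blur small neighbouring subdivisions together. It cannot affect the present totals, but it would matter once the count was free to vary.

So I expect ten components in each group, a difference of zero and a permutation p value of one, even if good rememberers really have a more finely divided region. To answer the question, I would use little or no smoothing and estimate the number from the data, for example by fitting a range of model orders and counting components that reproduce across independent halves of each group under a preset criterion. I would repeat that whole selection within every permutation, and check individual-level estimates, since variable boundaries between people can alter a group's apparent count.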